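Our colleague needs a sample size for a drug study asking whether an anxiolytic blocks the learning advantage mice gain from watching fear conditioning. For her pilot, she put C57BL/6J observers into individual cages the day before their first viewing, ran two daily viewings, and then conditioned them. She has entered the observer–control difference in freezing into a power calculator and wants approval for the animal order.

Hold the order and repeat the pilot with group-housed mice. Isolating this strain from a day before observation weakens subsequent fear acquisition, so her difference may be too small. Because sample size scales with the inverse square of the difference, halving it roughly quadruples the order. She should keep observers and controls with familiar cagemates before and between viewings, separating them only for procedures and about 15 minutes before conditioning. She can then recalculate and use that housing throughout. Evidence for the isolation cost is limited, and piloting both housing arrangements would check it.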